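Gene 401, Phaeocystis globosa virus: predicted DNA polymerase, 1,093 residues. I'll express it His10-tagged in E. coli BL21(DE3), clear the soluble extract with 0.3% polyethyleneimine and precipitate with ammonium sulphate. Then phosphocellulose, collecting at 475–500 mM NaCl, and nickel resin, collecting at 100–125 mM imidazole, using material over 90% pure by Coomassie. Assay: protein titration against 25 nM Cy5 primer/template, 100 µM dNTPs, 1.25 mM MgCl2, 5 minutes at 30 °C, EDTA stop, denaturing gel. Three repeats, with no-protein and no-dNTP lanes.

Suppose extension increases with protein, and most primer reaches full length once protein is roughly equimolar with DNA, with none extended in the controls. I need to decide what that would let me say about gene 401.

The attribution depends on what else reaches the assay. Polyethyleneimine removes nucleic acids that could ferry host polymerases along, while ammonium sulphate concentrates proteins fairly indiscriminately. Phosphocellulose mimics DNA and binds host polymerases too, but a narrow high-salt cut excludes much of that activity. Nickel resin then selects on an unrelated property, and untagged polymerases should largely wash away before 100–125 mM imidazole.

Coomassie purity alone cannot exclude a host enzyme, so the amounts matter. At 0.1% of a 25 nM preparation, each contaminant molecule would have to finish nearly 1,000 primers in five minutes, about three per second. Pol I would more plausibly need to approach the percent level. It starts at roughly a few hundredths of a percent of cell protein, so it would need enrichment through steps expected to deplete it. That is unlikely.

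The remaining components cannot create extension. Carried-over salt, imidazole or nickel would tend to inhibit it. The dNTPs bind at most about 0.4 mM magnesium, leaving enough free. Cy5 affects mobility equally in the controls, EDTA stops synthesis, and denaturation removes binding shifts. The no-dNTP lane ties the longer products to nucleotide addition.

The result would support saying that gene 401 encodes an active DNA polymerase that extends a primed template in vitro. An identically purified catalytic aspartate mutant would formally confirm the assignment and is expected to be inactive. Full-length product at equimolar enzyme does not establish processivity, since rebinding is possible, nor does it establish fidelity or a role in viral replication.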